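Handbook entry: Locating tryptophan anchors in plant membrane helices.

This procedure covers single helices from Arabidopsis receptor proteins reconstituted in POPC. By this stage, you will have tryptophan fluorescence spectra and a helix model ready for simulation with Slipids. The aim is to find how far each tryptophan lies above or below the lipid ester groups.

The two POPC esters should sit at different depths, with sn-1 deeper on structural grounds. Slipids 2020 loses this offset despite its better headgroups and normal area.

1. Simulate peptide-free bilayers identically with original and 2020 parameters to isolate their differences.
2. Compare upper-chain order with NMR, because sn-1 hydrogens differing by over 0.02 on C2 or C3 signal distortion.
3. Verify your depth reference by checking that the sn-1 ester is nearer the midplane beyond block-averaged error.
4. Use the version that passes, normally the original. Peptide effects are untested, so confirm chain-specific contacts with both.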